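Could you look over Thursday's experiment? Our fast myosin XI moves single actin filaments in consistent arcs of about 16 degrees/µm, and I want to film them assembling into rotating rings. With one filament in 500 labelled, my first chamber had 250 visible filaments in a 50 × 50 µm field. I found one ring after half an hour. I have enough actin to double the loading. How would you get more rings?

I would cut the loading. Your density is 250/(2,500 × 0.002), or 50 filaments/µm², and a better target is about 15, near where collective motion begins. Rings need collisions, but crowded filaments seem to get trapped in streams along the perfusion direction, so doubling would probably make rings rarer and later.

Bind roughly a third as much actin without ATP, wash, and recount. Then add ATP, film for twenty minutes and score rings after minute ten. The exact optimum is uncertain, so run a chamber on either side of that density too.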